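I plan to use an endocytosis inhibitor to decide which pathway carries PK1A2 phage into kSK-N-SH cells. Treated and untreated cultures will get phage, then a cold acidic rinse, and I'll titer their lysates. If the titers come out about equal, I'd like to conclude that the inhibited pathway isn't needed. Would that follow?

It wouldn't. Acid leaves PK1A2 on these cells, so phage blocked from entering could still make plaques and hide real inhibition. I need the whole competition protocol, which clears all visible surface phage. That means two medium washes, three five-minute rounds of 1 mg/mL polysialic acid in medium at 37 °C, and five PBS washes. Some phage may enter while warm, so I'll keep the inhibitor on treated cultures throughout. I'll verify removal, subtract matched unlysed titers from lysed titers, and judge the inhibitor's effect from those differences.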